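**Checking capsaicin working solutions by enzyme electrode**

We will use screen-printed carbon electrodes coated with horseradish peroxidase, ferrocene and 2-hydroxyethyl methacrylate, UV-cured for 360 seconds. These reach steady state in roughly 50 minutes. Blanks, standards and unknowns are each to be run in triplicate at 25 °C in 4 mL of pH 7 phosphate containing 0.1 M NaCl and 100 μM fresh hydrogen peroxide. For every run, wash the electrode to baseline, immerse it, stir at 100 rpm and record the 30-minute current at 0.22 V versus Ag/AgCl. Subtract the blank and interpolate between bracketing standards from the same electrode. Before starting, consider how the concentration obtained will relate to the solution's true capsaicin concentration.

The current is read at 30 minutes although the electrode needs about 50 to settle, so capsaicin will still be equilibrating with the membrane. If the approach is roughly exponential and steady state means 95 to 99% of the final response, the reading will be roughly 85 to 95% of the plateau.

That shortfall would bias the concentration only if an unknown reached a different fraction of its plateau from the standards. For diffusion into a membrane, the fraction reached at a given time depends on thickness and diffusion coefficient, and is essentially independent of concentration. Here the standards and unknowns share the same electrode, temperature, buffer, peroxide concentration and stirring rate, and each starts from a washed baseline. The calibration slope will be slightly lower than at steady state, but the unknown's signal is lowered by the same factor, which cancels on interpolation.

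Enzyme kinetics could introduce some curvature at higher concentrations, but an unknown still behaves just like a standard of the same strength, and bracketing keeps the interpolation error small. Timing is also forgiving because the response is rising by only about 1% per minute at that stage. A reading taken half a minute late would be off by roughly 0.5%, less than the usual scatter between runs.

The concentration obtained should therefore match the true capsaicin concentration within the precision of the replicates and standards, with no systematic underestimate from the early reading. Keep the 30-minute reading for every run, apply any dilution factor, and report the mean and standard deviation of the triplicates. No correction to steady state is needed.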